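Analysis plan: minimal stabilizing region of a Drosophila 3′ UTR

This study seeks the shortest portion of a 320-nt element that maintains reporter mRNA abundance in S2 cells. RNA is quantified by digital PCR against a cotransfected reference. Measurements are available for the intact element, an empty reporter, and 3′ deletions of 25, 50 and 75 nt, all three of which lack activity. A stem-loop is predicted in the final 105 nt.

The existing deletions will be treated as inconclusive, because each leaves a partial stem-loop that could disrupt an otherwise sufficient core. We will add deletions of 110, 117 and 125 nt to clear that structure.

Activity will be expressed as (construct − empty)/(intact − empty), with a threshold set from control scatter. The shortest reproducibly active construct will define the boundary, irrespective of longer inactive ones. Trimming will end only when deeper deletions, including the next entire domain, remain inactive. Recovery is not assured, and without it we will report the original end.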